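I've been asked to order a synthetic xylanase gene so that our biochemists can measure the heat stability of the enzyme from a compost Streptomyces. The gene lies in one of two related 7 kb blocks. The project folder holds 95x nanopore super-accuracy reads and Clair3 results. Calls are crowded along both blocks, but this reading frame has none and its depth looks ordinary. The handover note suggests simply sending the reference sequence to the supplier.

If that sequence is wrong, we will spend weeks characterising a protein our isolate doesn't make, and the assay won't warn us. Crowded calls in a long duplication worry me. Some reads may be aligned to the opposite block, watering down true alleles until the caller passes over them. Ordinary depth can't exclude that, and neither can good calls next door.

So the order has to come from a block-specific consensus. I'll find the block ends by self-alignment, pull out reads that carry substantial unique sequence beyond them, and count what I get. Positions that look mixed with all reads, relative to single-copy DNA, should become clean in this subset. If they don't, I'll look for another copy or a second strain.

A Medaka run with our basecaller's model is worth adding, as most other callers could repeat the omission. Its benefit isn't well established, so the anchored reads get the final say.

Then I'll translate the consensus and order that protein's gene. While the block remains unresolved, the purchase waits.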